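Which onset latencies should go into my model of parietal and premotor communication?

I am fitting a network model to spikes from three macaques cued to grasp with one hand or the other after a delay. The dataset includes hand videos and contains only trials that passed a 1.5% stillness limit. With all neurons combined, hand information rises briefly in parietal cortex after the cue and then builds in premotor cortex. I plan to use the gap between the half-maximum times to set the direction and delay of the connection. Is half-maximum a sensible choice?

The choice of onset measure matters less than what is causing the early rise. Hand-specific twitches can pass a 1.5% limit and may generate a parietal transient. If one monkey does this, your model could turn feedback from its hand into a connection between areas.

Before fitting latencies, measure each hand's luminance and centroid throughout the accepted trials, relative to pre-cue values so that early motion is preserved. For each monkey, classify the cued hand from these measures with cross-validated linear discriminant analysis, spanning cue and delay. Use shuffled labels as the benchmark, and repeat for any other instruction to gauge the problem's reach. Overlay each hand's trace on the neural time course, because a single hand may be responsible.

Then check whether the parietal rise exists in monkeys whose motion is uninformative. If it does, estimate half-maximum times within those animals. If it occurs only alongside predictive motion, flag it as possibly movement-related and do not let it set the connection. That pattern would not prove causation, and chance decoding cannot rule out isometric contraction without electromyography.

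If the monkeys conflict and you need a common modeling target, run demixed principal component analysis on each area, both per monkey and pooled, to separate the task factors. Choose regularization by cross-validation and take around 30 components, or enough for most variance. String each component's time courses together across conditions, and keep the pooled ones that correlate at 0.6 or more, regardless of sign, with a component from every monkey. Compute FDX from each monkey's centered rates X and its retained decoder weights D and encoder weights F. Reassess tuning and onset order, including at nearby cutoffs, and document the removed components, their variance and their source animals.

Do not treat agreement after filtering as replication. The procedure strips out real individual variation and retains any artifact that all three share.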